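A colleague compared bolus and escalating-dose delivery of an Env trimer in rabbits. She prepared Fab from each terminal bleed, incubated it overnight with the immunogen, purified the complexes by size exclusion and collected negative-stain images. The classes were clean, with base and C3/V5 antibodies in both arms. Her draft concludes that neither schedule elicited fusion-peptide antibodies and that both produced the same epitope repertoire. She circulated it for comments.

Both conclusions go beyond what one probe can show. An immunogen-matched map may omit responses, especially on conserved parts of gp41, however clean its classes look. She should take another Fab aliquot from every rabbit and complex it with a related, well-folded heterologous trimer that the sera recognize, using the same protocol and similar particle totals. Each rabbit's minimum repertoire is everything seen on either trimer. She can then compare schedules probe by probe and on those merged lists. If fusion-peptide density never appears, the draft should say it was undetected with these two probes.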